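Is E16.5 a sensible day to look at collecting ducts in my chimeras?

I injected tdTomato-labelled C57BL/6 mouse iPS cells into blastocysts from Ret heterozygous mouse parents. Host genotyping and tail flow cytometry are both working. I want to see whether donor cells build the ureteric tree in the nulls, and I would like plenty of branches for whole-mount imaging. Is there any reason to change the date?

Keep E16.5. The date would be a concern if you were putting rat cells into mice. Kidney rescue then takes something like 30–40% tail chimerism, and those embryos seem not to last beyond E14.5, so you would harvest at E13.5 and continue in culture. Your C57BL/6 cells went into their own species, which removes that conflict.

Dissect as planned, confirm each host's genotype, and record its tail percentage and kidney number. Then image tdTomato together with a collecting duct marker, using non-null littermates as your reference for branching.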